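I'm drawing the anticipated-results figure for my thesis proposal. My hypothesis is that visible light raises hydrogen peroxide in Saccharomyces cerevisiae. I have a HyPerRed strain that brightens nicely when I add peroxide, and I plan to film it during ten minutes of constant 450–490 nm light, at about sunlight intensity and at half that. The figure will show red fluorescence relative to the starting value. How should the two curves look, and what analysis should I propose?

Draw both curves along 1.0 for about two minutes, then bend them downward, with the full-intensity curve steeper and lower. That is the expectation even if your hypothesis is right. Your peroxide test lacked prolonged blue exposure, which bleaches HyPerRed continuously and can outweigh its at most twofold brightening. Leave out any initial spike unless your controls show one.

Next, propose identical movies of a strain carrying C199S, the variant that cannot sense peroxide. At each intensity, draw its curve beneath the matching sensor curve. That gap is your evidence for peroxide.

Add a second panel for the corrected response. After scaling every cell to its own pre-light value, divide each sensor cell by the C199S average at the same moment and intensity. These are the curves to draw rising above 1, with full intensity on top.

State that this measures relative change and presumes equal bleaching of the two proteins. Label the figure as schematic, too. Support for the two-minute shoulder is limited, and a pilot movie will establish yours.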